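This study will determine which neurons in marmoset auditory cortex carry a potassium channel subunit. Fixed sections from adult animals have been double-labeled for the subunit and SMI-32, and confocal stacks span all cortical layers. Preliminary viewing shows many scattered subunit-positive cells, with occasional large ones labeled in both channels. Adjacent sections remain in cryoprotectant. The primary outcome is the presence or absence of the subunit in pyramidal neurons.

SMI-32 labels some large multipolar neurons, probably interneurons, as well as pyramidal cells, so a small double-labeled subset may contain no pyramids. This rests on limited macaque observations and will be checked here. We will withhold even the label "putatively pyramidal" pending two tests. Each cell will be traced for a pyramidal soma and a dominant, pia-directed apical dendrite. Adjacent sections will be costained for neurogranin under identical subunit staining conditions. Pyramidal shape with neurogranin overlap will count as pyramidal expression, and multipolar shape without overlap as probable interneuron expression. Discordant findings will remain unresolved.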